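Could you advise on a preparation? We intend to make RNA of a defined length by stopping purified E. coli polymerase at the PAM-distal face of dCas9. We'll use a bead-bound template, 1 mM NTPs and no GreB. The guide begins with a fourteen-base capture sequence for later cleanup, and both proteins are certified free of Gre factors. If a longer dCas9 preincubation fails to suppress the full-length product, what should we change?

Contaminating GreB would be the usual suspect, since it promotes read-through, but your protein stocks rule that out.

I'd question the handle instead, because it trails unpaired from the junction that the enzyme has to open. Paired strands probably come apart more readily when one already has a free stretch at that junction. Extra binding time does nothing about eviction that happens afterwards.

Your capture sequence sits at the guide's 5′ end, exactly where polymerase starts displacing it. You'll lose short product to full-length RNA, and the pattern will look like incomplete binding.

Although a 5′ tail may seem like one more obstacle, an unpaired one makes this roadblock weaker. The helpful kind of extension pairs with the displaced DNA strand, forming a bridge across the bubble. Swap the capture sequence for an inverted repeat of six or seven nucleotides, and do your cleanup by size. Compare run-off from this guide, the original and an unextended one at a single chase time. Expect around a tenth of polymerases to escape even with the bridge, so gel-purify the short RNA.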